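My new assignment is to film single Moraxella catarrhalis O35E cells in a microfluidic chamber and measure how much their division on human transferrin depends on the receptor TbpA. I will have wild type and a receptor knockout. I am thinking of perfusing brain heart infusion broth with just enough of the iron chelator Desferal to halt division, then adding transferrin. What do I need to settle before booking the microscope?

Halting division without transferrin is not enough. On brain heart infusion agar, 20 µg/ml Desferal prevents an O35E lawn, yet the TbpA knockout grows like wild type on transferrin until the chelator reaches 30–50 µg/ml. If that carries over to flowing broth, my films would hide the receptor's contribution. I cannot borrow the agar concentrations, so I will titrate Desferal in the chamber with both strains, with and without transferrin. I will film at a level where the knockout stops and wild type divides well, but only with the protein.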